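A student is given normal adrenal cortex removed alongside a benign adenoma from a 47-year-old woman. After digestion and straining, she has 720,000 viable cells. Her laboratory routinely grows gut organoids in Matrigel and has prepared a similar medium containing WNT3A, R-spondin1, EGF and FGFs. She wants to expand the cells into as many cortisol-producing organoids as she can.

1. How should she plate the cells so that they can self-assemble?

She should suspend them in matrix-free medium across a low-adhesion 24-well plate, at 30,000 per well.

2. Why not copy the gut procedure?

Gut stem cells can each build an organoid. Adult adrenal cells must gather together, which gel probably impedes. In domes they tend to grow adherently, and most are lost at passaging.

3. When should she harvest?

She should harvest by passage three, after which expansion declines. The evidence is limited, so she should check recovered against seeded counts at each passage.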